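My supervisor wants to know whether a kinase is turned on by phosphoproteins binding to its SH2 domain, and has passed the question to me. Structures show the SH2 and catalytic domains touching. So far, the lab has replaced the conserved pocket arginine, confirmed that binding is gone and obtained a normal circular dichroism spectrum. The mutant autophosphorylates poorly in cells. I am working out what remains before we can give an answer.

The main gap is that I don't know whether binding is the only thing we changed. The substitution could also disturb the activating contact, and circular dichroism would miss anything so local. I must examine that surface before interpreting the cells.

1. I'll identify interface residues in the active state, since an autoinhibited form may use another face.

2. I'll purify ¹⁵N-labelled wild-type and mutant SH2 domains and take ¹H-¹⁵N HSQC spectra at identical pH, salt, temperature and concentration. Both must be ligand-free so that occupancy cannot explain a difference. If assignments are missing, I'll need ¹³C/¹⁵N-labelled material too.

3. For each residue, I'll work out Δδ = √[ΔδH² + (0.14 × ΔδN)²] from the proton and nitrogen shift differences in ppm. The many peaks that scarcely move define the background. I'll flag shifts about two standard deviations above it and every peak that disappears.

4. I'll put the flags on the structure, which is the step that matters most. A cluster restricted to the pocket supports a selective binding defect. Flags at the interface mean possible confounding, so I would screen other substitutions by the same procedure or try stimulating purified wild-type enzyme with ligand.

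5. I'll probe the contact independently with a bulky residue at a tight spot or a charge reversal, verify unchanged ligand affinity and measure activity. The SH2 side comes first, because kinase-side changes might harm catalysis directly. Adjacent charges may have to be reversed together.

6. For a salt bridge, I'll also reverse the partner's charge. Recovered activity would argue strongly that the contact matters and that the first mutant wasn't merely misfolded.

Should the arginine mutant perturb the interface, my answer will be that activity requires an intact pocket, apparently coupled to that surface, with the need for binding still unproven. Peaks also respond to nearby charge, so I couldn't infer weaker contact in the whole protein. Nor should I assume this outcome, since the concern rests on a single substitution in a single kinase.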